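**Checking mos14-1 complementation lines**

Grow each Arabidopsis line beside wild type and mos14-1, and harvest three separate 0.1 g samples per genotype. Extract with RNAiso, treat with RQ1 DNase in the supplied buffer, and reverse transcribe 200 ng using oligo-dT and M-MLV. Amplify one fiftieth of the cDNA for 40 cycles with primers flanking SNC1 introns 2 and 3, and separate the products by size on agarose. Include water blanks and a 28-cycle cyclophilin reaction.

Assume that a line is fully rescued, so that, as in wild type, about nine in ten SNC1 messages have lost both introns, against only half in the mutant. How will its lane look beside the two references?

Let's draw the products first. Fully spliced SNC1 gives the shortest band, while retention of either or both introns gives longer ones. All share one primer pair, so we read their proportions within a lane, starting from about nine to one in wild type and one to one in the mutant.

Now suppose we wrongly rejected a rescued line despite clean blanks and good cyclophilin bands. Working backwards, we reach the DNase step, which neither control tests. Surviving genomic DNA would give the same product as a message retaining both introns. But to turn nine to one into one to one, we would need about eight genomic templates for every ten SNC1 cDNAs. RNAiso removes most DNA, and RQ1 in its own buffer should remove nearly all the rest. Forty cycles can reveal a trace, but give it no advantage over the cDNA. We would need a gross failure in all three samples of that line which spared wild type, and that is unlikely. A reaction without reverse transcriptase would settle any unexpected upper band.

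Could the 40 cycles instead erase the difference? Reaching plateau evens out total yield between tubes, but products sharing primers broadly retain their ranking. Shorter products are favoured, and late cycles can produce heteroduplexes, so we should not read brightness as an exact percentage. Still, the genotypes start ninefold apart in their ratio of retained to spliced message, and that should remain visible.

So we expect the rescued lane to look like wild type, with a dominant short, fully spliced band and faint larger bands at most. The mos14-1 lane should show clearly stronger intron-retaining bands relative to its spliced band. Cyclophilin should be similar across all three, and the blanks should be empty.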